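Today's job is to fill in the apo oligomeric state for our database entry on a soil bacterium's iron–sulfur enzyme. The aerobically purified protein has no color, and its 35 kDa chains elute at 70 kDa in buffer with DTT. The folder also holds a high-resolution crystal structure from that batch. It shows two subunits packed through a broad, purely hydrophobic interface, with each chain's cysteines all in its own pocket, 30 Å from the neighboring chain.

A colorless dimer can mislead when cysteines from both chains form one cluster site, because a stray metal can sit there and hold the pair together. That arrangement would call for chelation, a cysteine mutant and reconstitution before assignment. Here, however, the structure puts every cysteine far from the other subunit, so a metal in either pocket could not bridge them. The hydrophobic contact explains the pairing, and the solution size agrees with it. I will enter the protein as a homodimer, citing the column and the structure.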